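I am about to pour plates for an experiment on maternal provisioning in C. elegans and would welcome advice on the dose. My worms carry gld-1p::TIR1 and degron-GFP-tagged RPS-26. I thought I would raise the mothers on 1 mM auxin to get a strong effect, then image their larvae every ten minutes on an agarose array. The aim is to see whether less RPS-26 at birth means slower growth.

The gld-1p in your genotype matters more than the dose. A line with that driver yields hatchlings with normal RPS-26 even at 1 mM. Other insertions may differ, but sun-1p::TIR1 is known to reduce hatchling levels and slow early growth.

Switch to it and pour 250 µM IAA plates. Mothers should go onto them at L4 for 24 hours, and their embryos should hatch auxin-free. Run the same strain untreated in parallel. In each larva's first frame after hatching, measure GFP per pixel, expecting the treated group to average about a tenth dimmer. Confirm that, then analyse growth from roughly 2.5 to 6 hours.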